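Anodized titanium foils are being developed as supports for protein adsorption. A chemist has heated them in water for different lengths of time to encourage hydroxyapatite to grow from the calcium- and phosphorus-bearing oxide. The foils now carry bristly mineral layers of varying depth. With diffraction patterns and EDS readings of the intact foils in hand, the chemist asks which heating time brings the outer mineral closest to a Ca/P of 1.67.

An EDS spectrum blends everything the beam reaches, and routine software treats that volume as flat and uniform. Bristly mineral over oxide satisfies neither assumption. Its apparent Ca/P can exceed a cross-sectional value by up to about 0.5, which is three times the distance between tricalcium phosphate and hydroxyapatite.

Since the discrepancy varies among coatings, one calibration cannot remove it. The geometry must change, so prepare a polished perpendicular section in conductive resin with its outer edge preserved.

Since composition changes with depth, scan a line from metal to resin at 12 kV. Falling titanium and level calcium and phosphorus identify the outer layer.

Since only that layer matters, average its outermost 2 µm without voids or resin. Use less if oxide intrudes, and 0.5 µm on a coating about 1 µm deep. Divide average calcium by average phosphorus, both in atomic percent.

Since neighboring points share signal, obtain the mean and spread from at least three separate lines.

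Experimental support remains slim, so test the resulting order against the diffraction patterns. Also quote the intact-foil ratios, because wet preparation may wash out calcium salts.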